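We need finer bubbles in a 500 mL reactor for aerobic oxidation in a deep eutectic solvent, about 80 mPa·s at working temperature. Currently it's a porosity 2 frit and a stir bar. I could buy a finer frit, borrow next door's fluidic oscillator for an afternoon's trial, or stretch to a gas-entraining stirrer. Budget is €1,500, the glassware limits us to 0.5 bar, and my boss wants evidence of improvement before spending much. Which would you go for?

Borrow the oscillator first, since the evidence is free, though at 80 mPa·s the gain may be modest. It will probably need far more air than your reactor, so bring a bleed valve and fit pressure relief below 0.5 bar.

Start with a clean, dry frit and finish all steady runs before connecting the oscillator. In viscous liquids, pulsing can leave a frit making smaller bubbles, possibly until it is dried, so alternating could hide part of the gain. Compare initial oxidation rates at the same measured outlet flow, temperature and stirring. Include much faster stirring among the steady runs, and if neither helps, oxygen transfer may not be limiting.

If stirring helps and oscillation doesn't, get the gas-entraining stirrer on trial, checking that it draws gas at your viscosity and that the price includes drive and seal. I'd put the finer frit last, as it needs more pressure and its bubbles tend to merge in viscous liquids.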